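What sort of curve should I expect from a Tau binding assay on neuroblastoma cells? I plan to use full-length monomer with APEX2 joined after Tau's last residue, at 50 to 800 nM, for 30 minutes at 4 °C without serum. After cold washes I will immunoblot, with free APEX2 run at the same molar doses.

Whenever a ligand carries a whole enzyme, ask whether the cargo lies over something needed for attachment. To obstruct binding, it has to be in the way. With Tau, that seems to happen at the N-terminus, where APEX2 can erase cell binding despite intact heparin-binding repeats, probably by masking a nearby membrane-binding region.

Your enzyme follows the last residue, so it is C-terminal. That orientation is known to bind neuroblastoma cells as a full-length monomer under the conditions you describe.

Expect retained fusion to increase with dose, above the free enzyme background. Run the assay as planned, subtract the free APEX2 signal at each concentration, and plot the difference as net binding.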